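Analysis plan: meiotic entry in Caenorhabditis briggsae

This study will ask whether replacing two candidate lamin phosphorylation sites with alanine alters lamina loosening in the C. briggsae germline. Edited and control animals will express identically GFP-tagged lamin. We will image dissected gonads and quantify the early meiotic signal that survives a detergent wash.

Unextracted gonads will also be analyzed, because some partial phosphorylation mutants of C. elegans extract normally while lacking the meiotic decrease in rim-to-interior lamin ratio. That ratio's advantage has yet to be shown in C. briggsae, so both assays will be main outcomes.

A blinded scorer will calculate background-corrected rim/interior intensity from single confocal planes, then divide each gonad's transition-zone mean by its mitotic mean. Provided controls show a decrease, we will compare genotypes with gonads as replicates. A smaller decrease with normal extraction will be reported as a partial defect.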